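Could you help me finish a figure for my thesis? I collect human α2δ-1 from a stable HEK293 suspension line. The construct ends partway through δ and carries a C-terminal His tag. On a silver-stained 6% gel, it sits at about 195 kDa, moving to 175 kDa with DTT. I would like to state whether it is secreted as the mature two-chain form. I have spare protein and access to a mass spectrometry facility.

The usual move is to subtract the band sizes and assign the missing 20 kDa to δ. Unfortunately, mostly uncleaved protein of this kind shows the same unexplained drop. Yours is probably mostly one chain, pending these tests.

1. Run reduced and unreduced samples on a gradient gel, since a 6% gel loses small products at the front, and blot for His. A strong tag signal at 175 kDa after reduction means that δ is still attached. Released δ should appear near 25 kDa, and a weak band there beside a strong upper one suggests little cleavage.
2. Give the facility two desalted aliquots, one previously treated with 10 mM DTT overnight at 4 °C. Request linear-mode MALDI-TOF in sinapinic acid.
3. Subtract the reduced mass from the unreduced mass. Expect nearly zero for one chain, or about 11 kDa plus glycans for cleavage, depending on your endpoint. Avoid comparing with sequence mass, which omits glycans.
4. Should the tests disagree, reduce again with denaturant, because incomplete reduction can conceal cleavage.

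Describe the outcome qualitatively, since neither test gives an exact percentage.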